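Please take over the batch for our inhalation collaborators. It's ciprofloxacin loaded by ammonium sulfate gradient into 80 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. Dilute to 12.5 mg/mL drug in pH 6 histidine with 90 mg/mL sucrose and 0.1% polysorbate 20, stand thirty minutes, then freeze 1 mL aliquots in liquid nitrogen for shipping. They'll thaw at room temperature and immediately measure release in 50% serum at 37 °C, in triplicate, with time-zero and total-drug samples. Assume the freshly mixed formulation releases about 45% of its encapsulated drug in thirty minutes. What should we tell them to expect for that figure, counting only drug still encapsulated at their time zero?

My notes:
The 45% describes vesicles that have never been frozen, so I can pass it on only if thawing gives back the same particles with the drug in the same state. The sucrose should largely prevent fusion, and hydrogenated lipid with cholesterol makes a sturdy membrane. Some vesicles will probably leak, particularly with polysorbate present, but that drug is already free at their time zero and drops out of the calculation.

Could the polysorbate speed up release from the survivors? It does loosen the bilayer, but it is also in the fresh mixture. Freezing will concentrate it temporarily, which might add some permeability, though I wouldn't expect a large lasting change at 0.1% against this much lipid. Serum will erode the ammonium gradient too, but it does that to fresh and thawed samples alike.

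What bothers me is the interior. The sucrose is added outside and barely crosses the membrane. Inside, gradient loading has packed ciprofloxacin to a concentration far above the nominal 12.5 mg/mL, alongside sulfate, and it can sit there supersaturated because such a tiny volume rarely nucleates anything. Ice formation concentrates it further and offers a chance to nucleate. I therefore expect many thawed vesicles to contain a drug nanocrystal, which should persist because the liquid around it stays saturated. They will measure immediately anyway.

That changes the kinetics. Crystalline drug counts as encapsulated, but it must dissolve before crossing the bilayer, and the dissolved concentration driving efflux is now capped at its solubility. Release should slow, even if the encapsulation figure looks nearly normal.

I'll tell them to expect less than 45%, with roughly 30% at thirty minutes as a planning figure, calculated by subtracting time-zero free drug from both released and total drug. I'm fairly confident of the direction and much less sure of the size. Before shipping, I'll run one thawed aliquot beside the unfrozen mixture so that they have a measured value to compare against.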